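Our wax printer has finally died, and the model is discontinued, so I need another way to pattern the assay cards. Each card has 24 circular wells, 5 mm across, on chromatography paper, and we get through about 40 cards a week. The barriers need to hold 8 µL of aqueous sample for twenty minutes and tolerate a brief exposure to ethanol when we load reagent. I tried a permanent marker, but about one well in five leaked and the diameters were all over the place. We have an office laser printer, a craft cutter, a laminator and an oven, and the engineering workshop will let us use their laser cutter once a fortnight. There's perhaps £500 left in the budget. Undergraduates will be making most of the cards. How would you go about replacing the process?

I'd switch to cut paper wells on a plastic backing. An air gap can't dissolve in ethanol, and the machine sets the diameter, which solves both of your marker problems.

Put two sheets of chromatography paper back to back in a laminating pouch, laminate, and trim the edges to get two sheets backed on one side. Use the craft cutter to cut 5 mm circles through the paper only, then peel away the surround, leaving 24 discs in place. Start with a fresh blade, low speed and two light passes. Undergraduates can do this from one locked template, and £100 to £150 should cover blades, mats and pouches.

If the paper tears or peeling is too slow, back it with aluminium foil tape and, with the workshop's approval, laser a 1 mm moat around each well, making about 90 cards per visit. Check that scorching doesn't colour your blanks, and never laser PVC. I'd skip toner, which seals paper poorly.

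Test three cards with your ethanol step followed by 8 µL of food dye for twenty minutes. That is more than a thin 5 mm disc absorbs, so expect a dome and keep the cards level and covered. If it spills, use thicker paper such as Whatman 3MM. Finally, run a standard curve beside any remaining wax cards, because the backing changes drying and colour.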